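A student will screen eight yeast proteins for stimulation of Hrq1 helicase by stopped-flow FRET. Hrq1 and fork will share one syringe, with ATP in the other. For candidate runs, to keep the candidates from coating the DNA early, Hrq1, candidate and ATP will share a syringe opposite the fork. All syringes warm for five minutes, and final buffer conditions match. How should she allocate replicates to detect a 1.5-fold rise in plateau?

Model answer. Before counting replicates, notice that the test and its baseline arrive at their final mixtures by different routes. An enzyme may behave differently according to which ingredient it meets first. If that history changes along with the treatment, its effect is credited to the treatment, and repetition only makes the wrong estimate more precise.

In the baseline, Hrq1 warms with DNA, whereas in every candidate run it warms with ATP. That change alone can roughly double its plateau, from around 30% to around 70% on the same fork, for reasons still unsettled. This exceeds her threshold, so eight inert proteins could all be scored as stimulators.

Her first replicates should therefore measure the effect of mixing order on Hrq1 alone. She should incubate it with DNA and start with ATP, then incubate it with ATP and magnesium and start with DNA. Both get five minutes at 37 °C and the same final concentrations, such as 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Scatter among independently prepared reactions will indicate how many replicates the screen needs. In every session, she should then compare candidates against an ATP-first baseline, with storage buffer replacing the candidate, and record the order beside each amplitude.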